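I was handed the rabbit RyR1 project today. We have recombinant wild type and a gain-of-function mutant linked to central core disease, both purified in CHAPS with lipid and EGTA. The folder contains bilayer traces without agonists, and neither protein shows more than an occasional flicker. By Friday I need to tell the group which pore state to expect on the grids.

Ordinarily I would predict closed from those traces, but that assumes the preparation is neutral. CHAPS with lipid can push a weakened channel mostly open while leaving wild type shut. I need recordings of both with 2 mM ATP at 40 nM free calcium. If the mutant opens far more, I'll tell the group an open majority is plausible. Not every mutant does this, so I'll check with a pilot, matching buffer, detergent, support and processing. I'll interpret its fractions only against that wild type, never as physiological open probabilities.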